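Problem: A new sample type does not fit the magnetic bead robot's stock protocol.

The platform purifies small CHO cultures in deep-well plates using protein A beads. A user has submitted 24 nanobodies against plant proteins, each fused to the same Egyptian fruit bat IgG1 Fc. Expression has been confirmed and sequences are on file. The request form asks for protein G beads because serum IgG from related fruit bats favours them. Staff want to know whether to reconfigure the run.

Assess this particular Fc before changing the beads. Serum results describe a polyclonal population that may span several subclasses, while every well here carries one identical Fc. The two can disagree: flying fox serum favours protein G, yet recombinant black flying fox IgG1 is also captured by protein A. Beads use the same binding sites as columns, so the same caution applies.

1. Verify the subclass from the construct record. Give priority to binding information for that subclass over reports on whole serum.

2. Line up the Fc sequence with human IgG1 and inspect the protein A and protein G contact positions where CH2 meets CH3. A mostly conserved protein A site warrants a pilot on the existing beads, and a few differences do not exclude it. For this species the result is only a prediction, so pilot a few wells first.

3. Mix clarified medium with more than enough beads for the expected protein. Set the wash to 25 mM Tris, 25 mM NaCl, pH 7.4, and the elution to 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Add neutralising buffer immediately, then desalt into PBS.

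4. Stop the robot from discarding the depleted medium. Compare the Fc-bearing chain in the input, depleted medium and eluate. Change to protein G if much intact fusion remains unbound despite spare bead capacity. Bear in mind that it generally requires more acidic elution, about pH 2.7.

5. Check size on a reducing gel and by size exclusion. These fusions should give one chain near 40 kDa that assembles into a dimer. Complete IgG controls should give bands near 50 and 25 kDa.

6. Test target binding with a detection antibody shown to recognise this Fc. Commercial anti-bat reagents differ, so low signal alone is not evidence of damage during purification.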